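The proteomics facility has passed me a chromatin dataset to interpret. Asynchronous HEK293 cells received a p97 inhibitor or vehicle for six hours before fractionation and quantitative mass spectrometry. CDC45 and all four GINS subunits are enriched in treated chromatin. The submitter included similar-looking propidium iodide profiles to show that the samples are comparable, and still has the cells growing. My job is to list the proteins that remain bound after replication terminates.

A CDC45 peptide looks the same whether it came from a stalled fork or a terminated one. The propidium iodide profiles don't settle it, since p97 inhibition seems able to freeze the whole cycle with its proportions intact.

Before naming this list, I'll request a progression test at the same dose. Cultures should get 10 µM EdU for 30 minutes, followed by a wash and then drug or vehicle. I need samples at zero, three and six hours, and at control S-phase completion, stained for EdU, DNA and phospho-histone H3.

I'll locate the undivided labelled population by (mean DNA signal − G1 peak)/(G2 peak − G1 peak) and check that vehicle carries it from about 0.5 towards 1. Labelled 4N and G1 fractions, mitotic counts and a separate terminal EdU pulse will back that up.

If treated cells hardly advance, I can only call these proteins enriched on chromatin. Assigning them to terminated replisomes would need confirmation, ideally from LRR1-depleted cells that still incorporate EdU normally.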